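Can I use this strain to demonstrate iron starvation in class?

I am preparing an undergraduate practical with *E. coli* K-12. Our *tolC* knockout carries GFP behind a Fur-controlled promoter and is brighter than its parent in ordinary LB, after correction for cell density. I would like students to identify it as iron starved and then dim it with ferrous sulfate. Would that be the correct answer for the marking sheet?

Test three unlinked Fur targets in both strains, with and without *cpxR*, before writing that answer. Accept it if several stay higher in the knockout when CpxR is gone. One isolated, CpxR-dependent increase means envelope stress.

Losing TolC disables efflux and can activate Cpx. In *V. cholerae* lacking efflux, that pathway boosts *hutA* in LB although other Fur genes are unmoved. Supplying iron or blocking siderophore production turns the pathway off, so dimming would fit either explanation. Your promoter may be wired differently, so look up its regulators too.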